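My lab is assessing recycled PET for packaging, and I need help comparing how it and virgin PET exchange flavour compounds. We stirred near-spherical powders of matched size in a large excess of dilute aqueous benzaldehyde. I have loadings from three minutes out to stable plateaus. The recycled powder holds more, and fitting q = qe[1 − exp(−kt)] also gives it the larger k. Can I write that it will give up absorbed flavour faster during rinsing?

Hold that claim until you have refitted. Freshly exposed plastic often absorbs very quickly while its internal concentration gradients are forming. Your equation turns that head start into a larger k, sometimes approaching ten times too large, without looking wrong. If the recycled powder has the bigger head start, it could really be the slower one to release.

First, drop the origin from both datasets and fit q = qe − (qe − q0)exp(−kt), allowing q0 to account for the early gain. Freeing q0 while retaining (0,0) leaves much of the error in place.

Then describe the fast phase directly by integrating dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero loading. Constrain every parameter to be positive, and restart from several values of the relaxation time τ, guessing q0/τ for the initial rate r0. Favour this fit if the restarts agree and the early misfit disappears. If neither model wins, give both estimates.

Base your statement on the revised k values, and report capacity separately. A closer fit does not establish the mechanism, so confirm the ranking by rinsing some loaded powder.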